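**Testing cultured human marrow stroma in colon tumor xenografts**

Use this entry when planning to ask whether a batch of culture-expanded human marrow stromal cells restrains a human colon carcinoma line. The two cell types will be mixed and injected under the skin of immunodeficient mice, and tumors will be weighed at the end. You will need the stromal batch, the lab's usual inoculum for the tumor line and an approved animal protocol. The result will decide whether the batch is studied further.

1. **Start near one stromal cell per ten tumor cells.** A generous dose seems the safest way to reveal activity, but it can conceal it. In mice with subcutaneous B16 melanoma, fresh mouse marrow stroma reduces growth at one per ten, only slightly at equal numbers, and hardly at all at two per tumor cell.

2. **Add a group at two stromal cells per tumor cell.** The loss of effect with increasing dose is established only in that melanoma setup, and results there differ across labs. For cultured human cells and a colon line, it should be neither assumed nor excluded. Running both doses checks it directly.

3. **Draw both doses from one stromal preparation.** Otherwise a difference between batches could pass for an effect of dose.

4. **Use the same tumor inoculum throughout, including in a tumor-only group.** Stromal number is then the only thing that varies, and both doses share a baseline.

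5. **Weigh the tumors at about two weeks.** Compare sizes instead of counting tumor-free mice. Suppression in the melanoma model is partial, and a simple count would miss an effect of that kind.

6. **Read the three groups together.** If the low dose gives smaller tumors than both the high dose and the controls, the pattern holds in your xenograft, and you should continue at the low dose. If the high dose already suppresses growth, you may keep it, since it is doing what you need.

7. **Revisit any batch that was tested only at a high ratio and showed nothing.** Escalating further could lead away from a working dose and get an active batch discarded. Leave the tumor inoculum unchanged, bring the stroma down to one per ten, and make the decision about the batch after that run.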